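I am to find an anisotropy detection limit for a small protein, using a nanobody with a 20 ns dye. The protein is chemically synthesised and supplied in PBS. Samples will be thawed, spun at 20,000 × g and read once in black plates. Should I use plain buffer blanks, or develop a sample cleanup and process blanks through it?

Bleaching hardly matters with one read per well. What gives me pause is that my samples and blanks might differ in something besides target. When a second ingredient feeds a signal, whichever tubes hold more of it seem richer in the thing being measured.

In freeze-thaw lysate, that ingredient would first be sought in DNA and RNA. They survive a hard spin and can raise anisotropy, probably by slowing the probe, so they need digesting before a limit is set. But this protein has never been inside a cell, and there are no nucleic acids to remove.

I will use buffer blanks, calibrate in the same PBS below saturation, and report 3.3 times the blanks' standard deviation divided by the slope.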